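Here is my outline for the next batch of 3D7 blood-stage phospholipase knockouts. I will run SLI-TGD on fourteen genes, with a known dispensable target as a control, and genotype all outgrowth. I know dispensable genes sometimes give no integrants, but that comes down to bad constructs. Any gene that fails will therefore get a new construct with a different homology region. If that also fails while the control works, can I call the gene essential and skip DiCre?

No. A gene that resists both constructs is still undetermined.

The shortcut assumes that construct faults explain the misleading failures. That is one possibility, but a problem with the locus, or a fitness cost emerging during drug selection or long culture, could defeat both designs. What is known is that SLI-TGD fails for very roughly a sixth of dispensable phospholipases in 3D7, and that most genes in this family that resist it prove dispensable by other methods. Your rule would risk calling those genes essential.

I would revise the plan as follows.

1. Keep the first round. Score a gene as dispensable when parasites grow with the protein cut short before its functional region and no wild-type locus left.

2. Log every failure as "undetermined (no integrants recovered)". These genes are your follow-up list.

3. Check whether a verified knockout already exists. Note transposon predictions and knockdowns separately, because either can disagree with a knockout.

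4. Use DiCre to excise the functional region of each remaining gene. This is the step that supplies the verdict. If DiCre is stably expressed, expose synchronous rings to 100 nM rapamycin for 3 hours, with a DMSO control. If it is episomal, maintain them in 250 nM rapalog, renewed daily, with an untreated control.

5. Confirm excision by PCR, and protein loss where you can detect the protein. Then monitor growth for four cycles, preferably in independent clones.

6. To investigate a failure itself, transfect your redesign, truncating before the catalytic region, alongside the original and the control. If the redesign works and the original fails, suspect the construct. If the control fails, suspect the procedure. If only the control works, the gene's status is unchanged.

If time is short, drop the redesigns and keep DiCre. Report verified knockouts that keep growing as dispensable in your asexual cultures, and report essentiality only where verified inactivation ends proliferation.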